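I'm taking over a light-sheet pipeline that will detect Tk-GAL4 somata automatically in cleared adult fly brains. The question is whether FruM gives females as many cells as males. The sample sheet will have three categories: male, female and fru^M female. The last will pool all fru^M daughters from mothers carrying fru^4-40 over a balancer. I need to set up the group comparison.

A pooled average would make FruM look only partly sufficient, however good the detector is. That third category hides two genotypes. Daughters inheriting the deficiency have the male number of these cells. Those inheriting the balancer have a wild-type fru allele opposite fru^M, and fru^M/+ females have an incomplete labeled set. The cause is unknown, and since the missing cells might be absent or dim, I can't assume a different microscope will recover them.

I'll have flies sorted by balancer marker before clearing and record both fru alleles. That includes labeling insertions: fru^FLP is hypomorphic, going only by counts of these neurons in males. If we need a recombinase, every group will get Otd-nls:FLPo.

The sheet also needs +/+, +/fru^4-40 and fru^M/fru^4-40 males, and females lacking fru^M. I'll verify detections by position and projections and report counts per hemibrain. Any future driver will need its own comparison of both female genotypes with males. For this run, I'll report the balancer daughters separately and judge sufficiency from their fru^M/fru^4-40 sisters.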